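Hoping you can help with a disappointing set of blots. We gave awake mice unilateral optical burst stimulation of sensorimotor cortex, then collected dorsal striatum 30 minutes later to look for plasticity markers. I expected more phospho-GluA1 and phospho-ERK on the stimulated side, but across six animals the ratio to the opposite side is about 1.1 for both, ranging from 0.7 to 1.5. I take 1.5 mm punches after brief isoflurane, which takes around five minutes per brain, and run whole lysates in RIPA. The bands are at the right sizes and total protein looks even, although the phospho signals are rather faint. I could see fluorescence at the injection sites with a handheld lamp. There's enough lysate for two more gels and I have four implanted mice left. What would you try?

My best bet is phosphate loss during collection, given the faint bands and five-minute dissection. Next come dilution by unstimulated tissue and ineffective stimulation. Even with good light delivery, burst protocols from slices potentiate in some awake preparations but do essentially nothing in others. Thirty minutes may also miss the ERK peak.

Before using more implanted mice, run one gel with your samples beside a positive control, such as forskolin- and phorbol ester-treated slices. Block with BSA in TBS and normalize to total ERK and GluA1. A faint control points to antibodies or detection, while a strong one points to your samples. Use a second gel to compare your current harvest with rapid freezing in unimplanted mice.

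For that, decapitate without isoflurane if your protocol allows, since anesthesia alters phosphorylation, and freeze the brain within a minute. Punch frozen slices and sonicate in hot 1% SDS. If you keep RIPA, add fresh phosphatase inhibitors. Take 1 mm punches centered on the fluorescent terminals, usually in dorsolateral striatum.

Then perfuse two implanted mice 10 to 15 minutes after stimulation and stain for phospho-ERK alongside an unstimulated control. This shows terminal expression, fiber placement and whether the opposite side responds too, which matters because cortex projects bilaterally. If striatum responds, blot the last two at that time as a pilot. If even cortex is negative, check light output and expression first. If only cortex responds, check that your bursts potentiate this pathway before blotting more. Have a colleague record striatal evoked responses in awake mice for 30 minutes before and after induction, against test-pulse-only controls.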